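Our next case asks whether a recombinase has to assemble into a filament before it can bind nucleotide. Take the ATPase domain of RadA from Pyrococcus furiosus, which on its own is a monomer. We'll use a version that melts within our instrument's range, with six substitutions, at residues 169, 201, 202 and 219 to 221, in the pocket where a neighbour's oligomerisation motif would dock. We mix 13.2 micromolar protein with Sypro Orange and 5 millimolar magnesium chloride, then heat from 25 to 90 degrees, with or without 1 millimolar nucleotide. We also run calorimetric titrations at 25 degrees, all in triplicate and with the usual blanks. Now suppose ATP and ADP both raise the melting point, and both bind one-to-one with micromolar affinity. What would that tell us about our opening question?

Let's first check that the amounts allow the measurements to mean what you want. In the melt, 1 millimolar nucleotide exceeds protein about 75-fold, so it isn't depleted, and it is well above a micromolar dissociation constant. Magnesium is in fivefold excess over nucleotide, leaving roughly 4 millimolar free. A higher melting point is what you would expect from preferential binding to the folded domain, and calorimetry confirms binding without dye or heating.

Could ATP turn into ADP, so that you measure the same ligand twice? Converting half of it in the melt would take about 40 turnovers per protein, or roughly one a minute. Efficient hydrolysis needs residues from a neighbouring subunit, so that is unlikely for this monomer, especially at the lower temperatures. At 25 degrees, a domain from a hyperthermophile should be slower still, and appreciable turnover would appear as lingering heat after injections.

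The six substitutions deserve a thought, since they might alter the nucleotide site as well as stability. However, they lie in the oligomerisation pocket, which is separate from the Walker A loop that grips the phosphates. They could plausibly shift affinity severalfold, but to reverse your conclusion they would have to create micromolar, one-to-one binding in a domain that otherwise couldn't bind. That is far less likely than preservation of its existing site. Nor is hidden filament assembly a good explanation, because the isolated domain lacks the linking motif and its docking pocket has been altered.

You could conclude that filament assembly is not required for nucleotide binding: the monomeric ATPase domain already has a competent site for both ATP and ADP. The measured affinities belong to this construct, and a titration of the unmutated domain, which needs no melting, would show how closely they transfer. Assembly may still change affinity and be needed for efficient hydrolysis.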